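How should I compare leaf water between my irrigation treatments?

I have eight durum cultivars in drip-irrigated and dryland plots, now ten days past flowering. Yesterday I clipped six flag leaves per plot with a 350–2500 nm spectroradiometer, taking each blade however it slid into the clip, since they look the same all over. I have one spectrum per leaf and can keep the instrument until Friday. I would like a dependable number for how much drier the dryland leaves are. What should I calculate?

The usual first move is to calculate (R860 − R1600)/(R860 + R1600), where R is reflectance at that wavelength in nm, and average by plot. That index responds well to water supply, but your averages would also depend on which face met the sensor.

A durum flag leaf's lower face tends to reflect more near-infrared light and less around 1600 nm. Both differences raise the index, so the underside looks wetter. Yet in the strong water bands near 1400 and 1900 nm, the upper face is darker. Water absorbs only moderately at 1600 nm, so the gap there probably comes from structure or dry matter. Face can matter more than irrigation, so rescan before Friday:

1. Measure both faces of the same leaves in both treatments, labelling leaf and face.
2. Plot mean lower-minus-upper reflectance against wavelength, and use each index's bands to predict its bias.
3. For every index, fit face, treatment and their interaction, including cultivar, with random effects for plot and leaf. Avoid subtracting one universal offset, because the near-infrared gap can fade in dry plots.
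4. Keep measures that respond to treatment but not to face. Your best candidate is equivalent water thickness, obtained by fitting the PROSPECT leaf model to each spectrum. Use 1600 nm indices on one fixed face, and don't count on 970 nm indices for single leaves.
5. If you settle on one face, the upper tends to track canopy indices better, while the lower may predict yield better. Canopy spectra are likely to beat either for yield.
6. Weigh a subset fresh and oven-dried, and check your estimates against (fresh mass − dry mass)/area. Each leaf has one bulk water content, so a consistent gap between its faces is bias.

The evidence for these patterns is narrow and lacks confirmation by weighing, so let your own pairs and weights decide.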